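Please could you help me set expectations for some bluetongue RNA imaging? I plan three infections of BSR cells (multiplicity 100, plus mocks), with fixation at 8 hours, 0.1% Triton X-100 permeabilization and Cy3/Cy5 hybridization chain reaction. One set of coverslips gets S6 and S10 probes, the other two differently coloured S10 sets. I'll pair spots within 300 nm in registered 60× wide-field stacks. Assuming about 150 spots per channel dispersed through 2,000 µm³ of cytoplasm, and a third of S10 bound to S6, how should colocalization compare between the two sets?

Let's first ask how often unrelated spots would pair, since infected cells can be crowded with viral RNA. We have 150 spots in 2,000 µm³, or 0.075 per µm³. A sphere of radius 300 nm occupies about 0.11 µm³, so each spot has just under a 1% chance of an accidental partner. Even allowing for poorer axial resolution in wide-field stacks, we reach only roughly 2–3%. To mimic one-third association, we would need nearly fifty times the stated density. Viral inclusion bodies could produce such local crowding, but the dispersed spots we are assuming would not.

Next, we won't detect every molecule in both colours. Hybridization and amplification are incomplete, and localization error will push some true pairs beyond 300 nm. The two S10 sets measure those losses for us, provided they bind separate sites and use independent amplifiers. If we recover a partner roughly 70–90% of the time, that control will read 70–90%. Similar losses should affect S6–S10 pairs, so they largely cancel in the comparison. Detection of S6 would have to be markedly worse than that of S10 to upset this, and the RNAs in a compact complex should usually lie within our pairing distance.

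So we should expect S6–S10 colocalization to be about one third of the S10–S10 value, scoring the fraction of S10 spots with a partner. With perfect detection, that means about 34% against nearly 100%. With an illustrative 80% recovery, it means about 27% against 80%, or roughly 40 pairs against 120 per cell. Both sit well above the one to a few pairs expected by chance, which we can estimate by shifting one channel within the cytoplasm, and the mocks should show almost no spots.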